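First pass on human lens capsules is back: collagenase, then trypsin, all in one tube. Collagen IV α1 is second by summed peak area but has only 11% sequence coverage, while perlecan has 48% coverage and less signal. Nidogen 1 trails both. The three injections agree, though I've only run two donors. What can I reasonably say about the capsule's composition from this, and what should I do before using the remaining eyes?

You can say that collagen IV, perlecan and nidogen 1 are prominent components of the capsule in these two donors, as expected for a basement membrane. You can't yet give their proportions or say that collagen IV outweighs perlecan. Summed area depends on protein size, digestion and ionization, and agreeing injections only show that the LC-MS is repeatable.

The 11% coverage is unsurprising, and so is the strong signal when the whole digest is analyzed. Bacterial collagenase cuts the triple helix into short fragments with nontryptic ends, many hydroxylated or glycosylated, which a standard search misses. Your signal probably comes mostly from the resistant NC1 domain, which is about 14% of the chain. A few intense peptides can keep collagen IV near the top, though its true content may still be underestimated.

Before using more eyes, map the α1 peptides onto the sequence. Clustering at the C terminus would confirm this. Then search again with semitryptic specificity and variable hydroxyproline and hydroxylysine, including the collagenase among the contaminants. Compare collagen IV chains by their unique NC1 peptides, looking for α2 through α6. As a rough check, α1 should have about twice the area of α2, matching their trimer, but a minor chain can go undetected even when present. For a rough protein ranking, use the mean of the three strongest peptides, which suits this digest better than iBAQ. Also check crystallins and histones for carryover from fibers and epithelium.

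Next, split one capsule into matched pieces and digest them separately to measure prep variability. If you want helical coverage, give one piece 8 M urea, reduction and alkylation, then Lys-C and trypsin after dilution below 2 M, without collagenase. Check every digest for residue, since anything undissolved goes unmeasured. Keep the other eyes' capsules at −80 °C meanwhile.

If the replicates agree, keep your current method and aim for at least five or six donors, counting fellow eyes as one. Sample the same region and record age and diabetes status, since the anterior capsule is much thicker than the posterior and thickens with age. For true molar ratios, you'll need labeled peptide standards, with hydroxyproline analysis as an independent estimate of total collagen.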